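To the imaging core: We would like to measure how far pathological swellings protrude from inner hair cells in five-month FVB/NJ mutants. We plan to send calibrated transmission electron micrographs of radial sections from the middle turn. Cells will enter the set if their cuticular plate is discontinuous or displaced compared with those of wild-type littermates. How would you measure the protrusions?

Reply: Measuring bulges raises the question of whether everything with that outline is the same thing. In virus-treated bacterial cultures, for instance, clumps with no biofilm matrix get measured as biofilm because both form dark patches. Your mice have their own mimic, since normal FVB/NJ plates can be enlarged and knobbed by about four months while hearing stays good, and surface scans can confuse this with swelling.

That error, however, requires cells to be chosen by their exterior. Yours will be chosen by the plate's interior, against animals of the same age. A normal older plate stays dense and homogeneous, so it will not enter your set.

Simply trace the outlines. Draw a baseline between the junctions on either side of the apex, measure the greatest perpendicular height, and summarise by mouse.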